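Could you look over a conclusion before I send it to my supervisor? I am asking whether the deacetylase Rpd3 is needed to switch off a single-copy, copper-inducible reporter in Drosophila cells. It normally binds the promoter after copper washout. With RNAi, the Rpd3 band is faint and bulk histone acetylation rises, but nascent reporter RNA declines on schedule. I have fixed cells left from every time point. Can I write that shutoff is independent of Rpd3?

Both your checks average over the cell, while one promoter may need only a few Rpd3 molecules. Run ChIP there for Rpd3 and histone acetylation before induction, at washout, and throughout shutoff, since recruitment may merely be delayed. Subtract IgG from percent input, then divide knockdown occupancy by control RNAi occupancy wherever the control clearly exceeds background. Normalize acetylation to total histone. Independence requires Rpd3 to stay near background and acetylation to stay high. If Rpd3 arrives or acetylation falls, call the requirement unresolved and repeat these measurements with a degron.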